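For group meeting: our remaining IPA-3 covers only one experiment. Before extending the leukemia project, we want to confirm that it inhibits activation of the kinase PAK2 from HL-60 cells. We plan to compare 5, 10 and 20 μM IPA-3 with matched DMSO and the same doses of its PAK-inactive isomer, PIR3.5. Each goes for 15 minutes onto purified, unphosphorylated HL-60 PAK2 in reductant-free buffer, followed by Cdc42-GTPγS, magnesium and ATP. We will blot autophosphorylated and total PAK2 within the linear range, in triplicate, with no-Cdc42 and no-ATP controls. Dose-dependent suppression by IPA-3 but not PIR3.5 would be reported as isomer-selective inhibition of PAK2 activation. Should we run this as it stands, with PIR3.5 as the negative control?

With only one experiment's worth of IPA-3, I need to know whether anything could hide real inhibition or fake it. IPA-3 acts covalently on the regulatory region of group I PAKs and blocks activation, doing little to kinase that is already active. Our PAK2 is unphosphorylated and meets the compound before Cdc42 and ATP, so the order is right. Reductant would destroy the compound's disulfide, but our buffer has none.

Is PIR3.5 a fair comparison? It is an isomer that also carries a disulfide, used at the same doses, so it is a reasonable test of generic thiol chemistry. In cells I would worry about unequal uptake or toxicity, but neither applies to purified protein. If both compounds suppress the signal, we will see that and won't claim selectivity. An effect on Cdc42 isn't formally excluded, but our claim concerns PAK2 activation and doesn't name a binding site.

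Could the blot read the arms differently? An IPA-3 adduct might alter mobility or antibody binding, but ordinary reducing sample buffer should strip it off, and total PAK2 would expose protein loss. The no-ATP lane shows any pre-existing phosphorylation, the no-Cdc42 lane shows how much signal depends on the activator, and we are measuring within the linear range.

That leaves the doses. IPA-3 acts in the low micromolar range, so I expect 5 to 20 μM to give clear suppression. The curve could be flattening by the top dose, but we aren't estimating an IC50, and strong suppression beside unaffected PIR3.5 lanes would still answer the question.

None of these risks undermines the biochemical claim we intend to make. I'll tell the group to run it as it stands, with PIR3.5 as the negative control.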